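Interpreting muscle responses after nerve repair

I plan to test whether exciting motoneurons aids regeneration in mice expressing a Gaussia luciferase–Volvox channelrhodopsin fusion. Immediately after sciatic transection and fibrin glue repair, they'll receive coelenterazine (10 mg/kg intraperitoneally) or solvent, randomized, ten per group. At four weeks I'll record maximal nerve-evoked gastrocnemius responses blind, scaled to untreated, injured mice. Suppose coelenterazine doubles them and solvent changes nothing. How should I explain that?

The two randomized groups share the fusion protein, injury, glue and injection, and scaling both to the same untreated mice leaves their ratio unchanged. Any effect of simply carrying a foreign membrane protein therefore cancels. What does not cancel is everything that comes with coelenterazine: the compound, its product coelenteramide, the light and the resulting channel current.

Could the chemistry or light explain a doubling? Coelenterazine has antioxidant activity, but a single dose is consumed or cleared over hours, and it or its product would need a potent, lasting action on regeneration for which there is little reason to argue. The light is many orders of magnitude weaker than that used in phototherapy, and is effective on the channel because the emitter is tethered beside it. These routes are not formally excluded, but they are unlikely to be large enough. By contrast, a brief period of neuronal activity just after injury is an established way to promote axon regeneration, and depolarization through the channel provides exactly that kind of stimulus.

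The readout could also differ for reasons besides axon number, since a maximal evoked response depends on sprouting, muscle fibre size and synchrony of conduction. Lingering drug excitation is implausible at four weeks, however. At this early stage of recovery, earlier or more extensive reinnervation can readily double a small response and would itself help preserve fibre size.

The best explanation is that coelenterazine-driven bioluminescence opened the channelrhodopsin and excited the injured motoneurons, enhancing regeneration and functional reinnervation of gastrocnemius. The result should be reported as a doubled evoked muscle response at four weeks, which need not mean twice as many axons or a better final recovery. Coelenterazine given to mice with a nonconducting version of the fusion would confirm dependence on current, and retrograde labelling would count the regenerated motoneurons, but the expected reading stands.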